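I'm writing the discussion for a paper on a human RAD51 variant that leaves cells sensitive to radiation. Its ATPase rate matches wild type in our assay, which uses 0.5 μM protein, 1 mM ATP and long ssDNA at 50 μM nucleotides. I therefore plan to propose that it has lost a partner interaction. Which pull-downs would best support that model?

Hold off on pull-downs, because you haven't yet excluded an ATPase defect. You used 100 nucleotides per protomer. Wild type is fastest near three, and it can drop enough with surplus DNA to match a variant with only about 60 percent of its peak turnover.

Repeat the comparison at 1.5 μM nucleotides, within a series of 0, 0.5, 1, 1.5, 2, 3, 5 and 15 μM. A shorter, unshifted peak favors a turnover defect, while a peak requiring more DNA implicates binding or assembly. If the curves coincide, check Km for ATP and then pursue partners.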